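When you register photographs of hand-cut coronal slabs of fixed human brain to MRI acquired before dissection, the cut face generally matches a curved surface in the MRI. Stopping at an affine fit or an in-plane warp leaves misalignment, because in-plane warping cannot correct anatomy sampled at the wrong depth.

Finish each slab fit by optimizing in-plane and through-plane displacements together. On smoothly curved simulated slices, expect roughly a tenth of the error left by in-plane warping, and on flat ones no gain. Real slabs align visibly better, but don't count on simulation-level accuracy. Leave room in your bounds: fitted through-plane displacement sometimes reaches 6.5 mm, which is not a ceiling.

One such fit across both hemispheres typically looks almost perfect. However, it can leave local mismatches when the interhemispheric fissure has closed relative to the MRI, and fitting each hemisphere separately then aligns better, with markedly different left and right planes. This exception rests on very little, judged by eye, and its frequency isn't established. One possible explanation is that the hemispheres slide front to back during cutting. Fissure closure alone, or a poor local optimum, could also spoil the fit.

Remove the photograph's background, mask damaged areas, convert to grayscale and downsample to MRI resolution. Minimize the summed Euclidean distance between eight-neighbor modality independent neighborhood descriptors (MIND), which is more robust here than normalized mutual information. This sequence works with a bounded, gradient-free optimizer:

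1. From a manually set position and orientation, search rigid poses, coarse to fine, over 20 mm of depth and a 30° range about each axis.
2. Fit a 3D affine transformation.
3. Fit in-plane displacements at about 32 evenly spread control points.
4. Optimize all three displacement components together.

After each step, overlay the photograph's gray-white boundary on the resampled MRI, inspecting both sides and the midline. Check the Jacobian for implausible stretching.

If local mismatches remain, register twice, each time with one hemisphere's 3D mask. Merge the two transformations by a smooth weighted combination and inspect again, especially where callosal or cingulate blocks cross the midline. If that doesn't help, check initialization and displacement bounds.

Refining small histology sections directly against MRI is different. There, non-linear steps often exaggerate deformation in feature-poor regions, and linear refinement is workable. Performance with fresh brains, other cutting planes or in vivo MRI isn't established, so make the same checks there.

Keep the bilateral 3D fit when both sides and the midline align. Otherwise, fit the hemispheres separately and blend them.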